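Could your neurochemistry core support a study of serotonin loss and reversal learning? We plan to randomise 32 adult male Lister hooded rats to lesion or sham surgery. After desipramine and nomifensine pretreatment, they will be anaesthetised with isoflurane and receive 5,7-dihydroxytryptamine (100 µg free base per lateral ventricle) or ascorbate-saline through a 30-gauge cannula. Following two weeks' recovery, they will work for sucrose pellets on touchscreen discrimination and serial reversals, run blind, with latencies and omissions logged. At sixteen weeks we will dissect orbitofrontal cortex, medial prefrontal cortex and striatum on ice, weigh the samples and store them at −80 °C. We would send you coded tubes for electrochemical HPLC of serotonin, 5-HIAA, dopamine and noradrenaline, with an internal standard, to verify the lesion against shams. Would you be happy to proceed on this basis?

The main question for us is whether a convincing chromatogram at sixteen weeks could misrepresent the brain during testing. Serotonergic axons can regrow after 5,7-dihydroxytryptamine, so timing deserves thought. However, a bilateral ventricular dose of this size in adults should produce deep, lasting depletion in cortex and striatum, which lie far from the surviving cell bodies. Regrowth would also shrink the final difference from shams. Substantial depletion at the end would therefore be good evidence of depletion throughout the earlier reversals.

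Damage to catecholamine neurons could also masquerade as a serotonin effect. Desipramine and nomifensine limit toxin uptake into those cells, and measuring noradrenaline and dopamine will show whether substantial loss persisted. As described, both groups receive the pretreatment and ascorbate vehicle, so neither is confounded with the lesion, and two weeks is ample for the drugs to clear. Changes in appetite or movement could affect touchscreen performance, but your latencies, omissions and initial discrimination give you ways to distinguish these from a reversal deficit.

On the analytical side, an internal standard added at extraction cannot reveal degradation before the tubes reach us. Dissection on ice and storage at −80 °C are appropriate protection, though, and ordinary handling losses should affect both groups, making a large, selective serotonin deficit an implausible artefact. These regions provide enough tissue for electrochemical detection. Some lesioned samples may fall below the quantification limit, which would still place a useful bound on depletion. Tissue content does not measure release, but it suits lesion verification. Ventricular delivery also cannot assign an effect to one region, but your question concerns serotonin loss generally.

We would be happy to proceed as planned. I am fairly confident that the risk of a misleading lesion assessment is low, because the plausible failures, including a missed injection, substantial recovery or lasting catecholamine damage, should be visible in the measurements you have already requested.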